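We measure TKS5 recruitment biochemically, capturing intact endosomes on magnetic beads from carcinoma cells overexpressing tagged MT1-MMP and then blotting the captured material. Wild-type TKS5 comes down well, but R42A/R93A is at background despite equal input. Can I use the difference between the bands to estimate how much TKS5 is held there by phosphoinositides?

The usual calculation assigns everything lost in the double mutant to lipid binding, but this mutant also loses MT1-MMP association. On beads, as under a microscope, that can make a modest lipid contribution look absolute.

Repeat the capture with single mutants. R42A should lose detectable lipid binding yet mostly stay on endosomes. R93A should largely keep lipid binding yet lose both MT1-MMP association and recruitment. Verify those assignments with lipid strips and co-immunoprecipitation from detergent lysates, using full-length protein and the isolated PX domain.

Match TKS5 and MT1-MMP expression across samples, and normalise each band to input and endosome recovery. The drop with R42A is your better guide to the lipid contribution, although strips can miss residual bilayer binding.

Check it by treating cells expressing wild-type TKS5 with 6 µM SAR405 for 15 minutes to deplete endosomal PI3P. Also test tail-deleted MT1-MMP in cells lacking the endogenous protein, capturing through an independent endosomal marker. Claim both inputs if these perturbations agree with the mutants, remembering that lipids could matter more without MT1-MMP overexpression.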